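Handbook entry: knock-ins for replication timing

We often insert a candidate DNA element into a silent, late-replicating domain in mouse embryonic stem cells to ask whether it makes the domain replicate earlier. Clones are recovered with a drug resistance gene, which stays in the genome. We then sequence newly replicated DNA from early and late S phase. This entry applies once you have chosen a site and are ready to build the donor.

1. Drive the marker with human PGK. Mouse PGK, the customary choice, can make a late domain replicate earlier by itself, mimicking or masking your element. CAG can push it further. Human PGK on a short transcript rarely moves timing.
2. Confirm the species by sequence, because maps often just say "PGK".
3. Keep the transcript short, terminated and pointed away from long genes. Even human PGK can advance timing when it drives a long transcript.
4. Target one allele of a hybrid line, and build a cassette-only control there to isolate the marker's contribution.
5. Calculate allelic log2(early/late) in 50-kb bins with biological replicates. Subtract the homolog, then the parental allele difference, since homologs can differ naturally. Test bins and the domain average.
6. Require the control to stay within replicate variation, because the promoter ranking rests on one locus. Otherwise, excise or redesign. Confirm important nulls with multi-fraction Repli-seq, which catches smaller shifts.
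7. Check both lines for readthrough by allele-resolved nascent RNA sequencing. If the element raises transcription, remove the cassette before claiming an independent effect.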